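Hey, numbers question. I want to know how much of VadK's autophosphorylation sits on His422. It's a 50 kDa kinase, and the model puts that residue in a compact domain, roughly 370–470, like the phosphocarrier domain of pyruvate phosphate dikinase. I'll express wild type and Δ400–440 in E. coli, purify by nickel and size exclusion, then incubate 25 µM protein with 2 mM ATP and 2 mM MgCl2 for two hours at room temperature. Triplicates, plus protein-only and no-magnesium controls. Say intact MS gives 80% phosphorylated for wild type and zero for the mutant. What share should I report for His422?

Intact MS counts phosphates per protein without locating them. Assigning a share by subtraction requires a mutant that loses one acceptor while leaving catalysis and all other sites intact.

Δ400–440 is very unlikely to meet that requirement. It removes 41 residues from the middle of a compact domain of about 100, probably destroying its fold, along with any other acceptors in that stretch. Zero phosphorylation could then result whether His422 normally carries all the phosphate, passes it to another residue, or carries none. Soluble protein with a clean size-exclusion peak would not exclude local misfolding.

Handling is a smaller concern. Acidic LC solvents hydrolyse phosphohistidine, so 80% could be an underestimate, although that much surviving signal limits the loss. Phosphate acquired in E. coli would appear in the protein-only control, and the no-magnesium control tests metal dependence. Nickel, magnesium, ATP and buffer phosphate adducts differ in mass from the 80 Da addition. None of these checks locates the site.

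No share for His422 can be reported. The supported statement is that wild type is about 80% phosphorylated and that deleting residues 400–440 abolishes detectable phosphorylation. H422A or H422Q, with folding checked by circular dichroism or thermal melting, would test whether the residue is required. Measuring its share needs wild-type protein: rapid digestion near pH 8, MS/MS localisation with minimal acid exposure, and calibrated site occupancy compared with total phosphate. Acid lability with alkali stability, or phosphorus NMR, would support the phosphohistidine assignment.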